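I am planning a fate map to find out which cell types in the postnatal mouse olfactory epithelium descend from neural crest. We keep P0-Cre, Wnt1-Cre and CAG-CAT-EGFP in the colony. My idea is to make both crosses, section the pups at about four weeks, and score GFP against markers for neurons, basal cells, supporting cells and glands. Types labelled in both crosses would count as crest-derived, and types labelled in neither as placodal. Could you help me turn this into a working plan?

Add ROSA26-lacZ crosses now, and use them to score the neurons. With either of your drivers, CAG-CAT-EGFP can label basal, supporting and gland cells while leaving receptor neurons unmarked, even though P0-Cre with ROSA26-lacZ labels some of those neurons. Your two crosses could therefore agree and still omit a whole class. The evidence from different groups is mixed, so keep the EGFP animals and compare for yourself.

Then establish which negatives you can believe. Cross each reporter to a germline Cre and, at four weeks, calculate labelled cells over marker-positive cells for every type. Wherever that falls well under 100%, record missing label as uninformative. You also need evidence of recombination when your driver acts, which requires a stage-matched Cre control for any late or inducible activity.

Stain both reporters with antibodies against a Cre-negative baseline. Tyramide-amplified anti-β-galactosidase works alongside OMP. Sample widely, because clusters lie far apart, and keep each animal's fractions separate.

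Finally, label records only past Cre activity. Before claiming crest ancestry, compare both drivers on the validated reporter and look for local Cre expression.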